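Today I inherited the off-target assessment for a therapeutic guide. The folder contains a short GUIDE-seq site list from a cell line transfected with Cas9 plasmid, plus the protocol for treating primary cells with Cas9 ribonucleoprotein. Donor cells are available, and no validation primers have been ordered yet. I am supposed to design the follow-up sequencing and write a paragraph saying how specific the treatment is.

My first thought is to validate the short list, since days of Cas9 expression ought to be the harsher test. But harsher overall does not mean harsher at every locus. Primary cells may favor other sites, and a seldom-cut site may never pick up a tag. I could get nothing but negatives and still have measurable editing elsewhere.

So the essential thing is to take two lists into the primary cells. I will keep the experimental hits and add a COSMID search allowing as many as three mismatches over the 19 PAM-proximal positions. Silence in the cell line will disqualify nothing. Every site gets deep sequencing after the actual treatment, with matched controls defining its noise, and borderline calls get fresh donors.

If something is edited, I will try high-fidelity Cas9, resequence, and make sure on-target performance and viability survive.

I have little evidence on how often prediction adds a real site, so I will track which list supplied each positive. My paragraph will give selection rules, counts per nuclease and the detection limit, and admit that untested loci, large deletions and rearrangements lie outside it.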